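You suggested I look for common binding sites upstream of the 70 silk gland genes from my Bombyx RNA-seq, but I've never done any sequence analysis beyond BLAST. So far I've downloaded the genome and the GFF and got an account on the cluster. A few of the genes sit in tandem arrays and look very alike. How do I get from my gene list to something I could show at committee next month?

A month is enough. You'll extract the DNA upstream of each gene, then ask which short patterns are commoner there than upstream of other genes. Only the extraction needs the cluster.

In week one, check that your gene IDs appear in the GFF and that its chromosome names match the genome's. Make a BED file (a simple table of coordinates) of all genes, and get chromosome sizes with samtools faidx. Use bedtools flank with -l 1000 -r 0 -s to define the upstream regions, then bedtools getfasta with -s and -name to extract them. The -s handles genes on the reverse strand. Check a few in the IGV browser, then save your 70 in one file and about 2,000 expressed genes without silk gland enrichment in another as controls.

Next, deal with the tandem arrays, since near-identical promoters make any shared stretch look like a motif. BLAST your upstream sequences against each other and keep one from each group that aligns over long stretches. Bombyx is also rich in transposons, so mask repeats in both sets, which is easiest if you can download a masked genome.

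In week two, upload both files to XSTREME on the MEME Suite website, choosing widths of 6 to 15 and the JASPAR insect database. It finds new motifs, tests known ones and reports likely matches. Look for E-values below 0.05 and sites spread across many unrelated genes. Forkhead and homeodomain sites would be encouraging, as both families regulate silk genes. Repeat with 500 bp, and with a few random sets of control genes to see what chance produces. If little appears, run SEA, which tests only known motifs and suits small sets, and try separating middle from posterior gland genes if your data allow.

If your promoters are much more AT-rich than the controls, add a search with controls of matching GC content and keep candidates from both, since matching can hide real AT-rich motifs such as homeodomain sites. Then check that they aren't just base composition by running SEA against shuffled copies of your promoters.

For committee, show the top few motif logos, the percentage of silk and control promoters carrying each, and a map of site positions from FIMO. Call them candidate sites, and propose a reporter assay to test the best.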